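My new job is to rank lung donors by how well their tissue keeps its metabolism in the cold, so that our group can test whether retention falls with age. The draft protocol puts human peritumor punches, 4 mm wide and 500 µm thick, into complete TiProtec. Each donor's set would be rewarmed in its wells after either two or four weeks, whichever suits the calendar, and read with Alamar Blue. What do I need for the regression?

Before thinking about regression, I need retention values that are comparable between donors. TiProtec's iron chelators lower Alamar Blue activity in human lung slices stored for three to four weeks and rewarmed in the same solution, by roughly fivefold at four weeks. Two-week testing doesn't show that penalty. Under this draft, the calendar would decide who suffers it, and I could mistake it for a donor trait. Matching live/dead images wouldn't reassure me, since staining can miss the loss.

I need one duration and a formulation to suit it. Two weeks would call for complete TiProtec, but four weeks gives us more notice to book assays, and that means omitting both chelators.

I'll take baselines after an overnight rest, store at 4 °C in 500 µL with 1% penicillin/streptomycin, and rewarm in place for 3 h at 37 °C. Each donor's score will be the mean blank-corrected fraction of baseline from three punches. I'm amending the protocol to 28 days for everyone, without deferoxamine or LK 614, and I'll regress those scores on age.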